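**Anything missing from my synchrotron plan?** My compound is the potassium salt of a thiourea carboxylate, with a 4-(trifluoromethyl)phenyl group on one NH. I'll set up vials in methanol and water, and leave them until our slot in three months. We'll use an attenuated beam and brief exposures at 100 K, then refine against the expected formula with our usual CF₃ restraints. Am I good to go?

**Best answer:** People will mention radiation damage, but your cold, low-dose collection already addresses it.

I'd think about the months before the beam. Anything still able to react has all that time to do so, and your measurement includes whatever forms. Protein chemists meet this with SpyCatcher and SpyTag, partners that can apparently keep joining in stored gel samples, inflating the measured coupling. Your vials are those stored samples, and you could mistake a product of storage for the molecule you made.

There is a specific reason to suspect this. In a closely related urea carboxylate salt, aryl CF₃ can convert to carboxylic acid over weeks in aqueous ethanol. Whether your thiourea does so in wet methanol is unknown.

Before travelling, get accurate negative-ion masses for the liquor, a few washed crystals and the original powder. A new ion 23.998 Da below the parent would point to conversion, in which case try fresh, faster growth in dry solvent. When you refine, hold off on those restraints and omit the fluorines first. Two peaks about 123° apart around a planar carbon mean that you should model carboxyl.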